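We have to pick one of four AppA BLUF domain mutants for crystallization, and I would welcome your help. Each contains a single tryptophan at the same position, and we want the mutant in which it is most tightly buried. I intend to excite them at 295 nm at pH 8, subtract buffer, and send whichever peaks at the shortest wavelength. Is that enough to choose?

AppA's BLUF domain produces a sizeable band near 345 nm under that excitation even when no tryptophan remains. A buried but dim residue could therefore look exposed, scrambling your ranking.

Scan each mutant's tryptophan-free counterpart under identical conditions. If these barely register beside the originals, rank as intended. If they emit despite further purification, label the site with 7-azatryptophan, excite at 310 nm and scan around 380 nm. Check that the labelled mutants still respond to light and the unlabelled ones give no band, then choose from the labelled spectra.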